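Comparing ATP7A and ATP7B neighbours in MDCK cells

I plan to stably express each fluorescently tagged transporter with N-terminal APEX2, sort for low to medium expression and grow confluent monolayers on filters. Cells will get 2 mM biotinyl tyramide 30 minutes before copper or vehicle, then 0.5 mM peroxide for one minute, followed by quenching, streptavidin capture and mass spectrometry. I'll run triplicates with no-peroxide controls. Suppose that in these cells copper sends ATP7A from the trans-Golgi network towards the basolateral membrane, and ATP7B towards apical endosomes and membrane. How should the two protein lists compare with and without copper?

I first picture where the enzyme sits. Both N-termini face the cytosol, so I should label coats, adaptors and membrane proteins with exposed cytosolic portions, plus bystanders, but little luminal cargo.

Could a tight monolayer keep the probe out? It can limit uptake, but 2 mM is four times the usual concentration, and at least 30 minutes of loading should suffice with access from both sides.

I also wonder whether copper and peroxide could oxidise the tyramide without APEX2, which no-peroxide controls would miss. Intracellular copper is tightly bound, though, and this reaction would have to rival a peroxidase within one minute. Any surface background should also be similar in both lines, so I doubt it would create or hide their divergence.

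Without copper, I expect strongly overlapping lists rich in trans-Golgi and trafficking proteins, such as golgins, AP-1 and clathrin. With copper, Golgi enrichment should fall and the lists should diverge. ATP7A should gain basolateral neighbours, plausibly Na/K-ATPase, Scribble and catenins, while ATP7B gains apical and endosomal ones, plausibly Rab11, myosin Vb and ezrin. Shared machinery and residual Golgi labelling will persist, so I would read the differences as shifts in enrichment, indicating proximity without proving binding.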